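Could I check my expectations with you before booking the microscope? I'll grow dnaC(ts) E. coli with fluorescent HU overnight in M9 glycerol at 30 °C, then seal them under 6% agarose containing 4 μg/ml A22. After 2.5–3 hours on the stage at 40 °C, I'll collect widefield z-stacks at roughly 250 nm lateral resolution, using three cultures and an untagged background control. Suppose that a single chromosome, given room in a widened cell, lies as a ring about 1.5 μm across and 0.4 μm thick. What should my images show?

The part I pause over is the 2.5–3 hours at 40 °C. You need that to block new initiations while existing forks finish, leaving many cells with one complete chromosome, but could the warmth itself reshape the nucleoid? It would have to reorganize DNA on a micron scale and keep it that way for hours. Yet 40 °C is within the normal growth range of E. coli, and the heat-shock response and supercoiling changes after such a shift largely settle within tens of minutes. HU will still coat the DNA, too. I see no reason for that modest warming to create or erase a ring, so it doesn't change my expectation.

That leaves the optics, which are comfortable. Your ring is about six resolution widths across. Combining its 0.4 μm thickness with 0.25 μm of blur in quadrature gives an apparent thickness of roughly 0.5 μm. Even if 1.5 μm is the outer diameter, that leaves a hole roughly 0.6 μm wide.

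So in the cells widened by A22, you should see a bright ring about 1.5 μm across with a clearly dimmer centre, well above the untagged background, wherever the chromosome lies roughly flat. Out-of-focus light will partly fill the hole, but it should be visible in the raw central slices and cleaner after deconvolution. Tilted rings will look elliptical, and edge-on ones will resemble bars or paired lobes. I'd go ahead and book the microscope.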